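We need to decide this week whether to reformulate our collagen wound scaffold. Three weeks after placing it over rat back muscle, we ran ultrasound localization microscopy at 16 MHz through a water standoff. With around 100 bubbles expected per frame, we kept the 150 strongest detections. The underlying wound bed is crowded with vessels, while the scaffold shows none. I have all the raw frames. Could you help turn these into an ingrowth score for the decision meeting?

Scoring this map as zero ingrowth could make you abandon a scaffold that works. Bright wound-bed bubbles, clutter and noise can plausibly use all 150 places, even with only 100 real bubbles present.

First see whether frames reach 150. If so, repeat the reconstruction with only that restriction lifted. Support for this effect is limited, so let your own data decide: branching vessels in the scaffold that stand out against the water indicate a processing loss.

That diagnostic image would inflate the score with false detections. For scoring, register the frames, remove tissue by singular value decomposition, and add a high-pass filter only if needed, since it sacrifices slow flow. Subtract the water region's intensity standard deviation throughout, provided its noise is representative. Separate the flow directions, localize without a binding limit, and retain tracks of 10 or more consecutive frames.

Score ingrowth when the water is almost empty and counts are believable. If the scaffold remains blank, check filtering, slice position, sensitivity and actual perfusion before reformulating.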